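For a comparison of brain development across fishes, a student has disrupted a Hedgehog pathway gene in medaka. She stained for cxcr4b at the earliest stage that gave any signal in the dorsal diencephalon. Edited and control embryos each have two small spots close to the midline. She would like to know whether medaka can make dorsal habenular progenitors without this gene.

Suppose two neighbouring populations switch on one gene at different times. The earliest visible stain will belong mostly to the earlier population, and will remain even if the later one never forms.

Zebrafish cxcr4b behaves this way. At 28 hours, paired spots are mainly pineal projection neurons. Habenular expression is robust only at about 36 hours, with brn3a confirming habenular neurons at 48. Choosing the first signal in medaka may therefore have selected the pineal. Neither the pattern nor the clock can be assumed to transfer, so she must calibrate both.

1. Stain successive wild-type stages for fluorescent cxcr4b, HuC/D and nuclei.
2. Delineate the pineal anatomically in dorsal confocal sections.
3. Choose the stage when essentially all controls express cxcr4b in the flanking habenulae.
4. Score each side in edited embryos of that stage, using other expressing tissues as staining controls.
5. Confirm later with brn3a, after verifying its habenular expression in controls and excluding the tectum.

Until then, her spots establish preserved epithalamic expression and leave progenitor formation open.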